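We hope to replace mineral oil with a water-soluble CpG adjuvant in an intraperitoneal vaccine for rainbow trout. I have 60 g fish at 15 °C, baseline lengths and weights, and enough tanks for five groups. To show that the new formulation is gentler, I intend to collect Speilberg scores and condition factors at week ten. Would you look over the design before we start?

The most important change is to score pigment independently. Speilberg ignores it below grade 5, and trout can become pigmented without adhesions, so your design could make a reactive vaccine look harmless.

1. Use uninjected, buffer, antigen-only, CpG-vaccine and oil-vaccine groups.
2. Add a sampling at week three. Reactions to aqueous formulations may fade, while oil-associated pigment may build.
3. Note distension first, then open the belly away from the injection site. Log fluid and vaccine residue separately.
4. Alongside Speilberg, grade pigmentation and adhesions each as 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Search the fat under the injection site.
5. Fix that site with its fat, anterior kidney, spleen, liver and heart, however normal they look. Use hematoxylin and eosin, plus martius scarlet blue for fibrin, which controls can also contain.
6. Compare scores within each week using Kruskal–Wallis and Dunn's tests, and give affected/examined counts.

Check K = 100 × weight (g) / fork length (cm)³ against the necropsies, because fluid inflates it. The time trends rest on little evidence, so let your two samplings test them.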